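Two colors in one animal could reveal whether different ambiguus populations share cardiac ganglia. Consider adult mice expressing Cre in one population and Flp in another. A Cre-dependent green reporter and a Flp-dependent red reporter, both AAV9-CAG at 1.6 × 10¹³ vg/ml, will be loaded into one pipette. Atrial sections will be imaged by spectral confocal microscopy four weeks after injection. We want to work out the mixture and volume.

Most people would mix the neat stocks equally and inject generously to keep both colors bright. But an image requires reporter to accumulate in distant axons for three to four weeks, and the mouse must stay healthy throughout. AAV in the ventrolateral medulla has been linked to sudden toxicity at two to three weeks. Antibodies can amplify weak signal afterward, so tolerance should set the dose.

Start from a reported tracing dose of about 3 × 10⁸ vg on one side. Cardiac neurons are strung along the nucleus, which calls for three 50 nl deposits about 300 µm apart, or 150 nl altogether. Rearranging vg = titer × nl × 10⁻⁶ gives a titer of 3 × 10⁸ ÷ (150 × 10⁻⁶) = 2 × 10¹² vg/ml.

Both vectors enter the same tissue, so it is prudent to count them together. Adding 1 µl of each to 18 µl of cold sterile PBS yields 1.6 × 10¹² vg/ml in total.

The starting figure is no proven threshold, and each color gets only half the dose. Run a four-week pilot with daily health checks, and confirm that both reporters are detectable after immunostaining.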